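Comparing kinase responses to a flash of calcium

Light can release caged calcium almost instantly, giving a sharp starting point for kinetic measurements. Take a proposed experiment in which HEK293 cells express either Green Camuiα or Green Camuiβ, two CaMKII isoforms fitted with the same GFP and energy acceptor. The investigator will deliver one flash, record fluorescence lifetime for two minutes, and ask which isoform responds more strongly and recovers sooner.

The comparison assumes that both sensors form complete complexes, within which neighbouring subunits prolong activity by phosphorylation. In cleared HEK293 lysate, however, much of Green Camuiβ runs undersized, whereas Green Camuiα runs at full size.

Begin with size-exclusion chromatography. Inject 20 µl of cleared lysate onto a Superose 6 10/300 column at 0.4 ml/min, monitoring GFP. Compare the β sensor with β carrying GFP alone, and mark the full complex with GFP-tagged α. Blot both supernatant and pellet for the tag.

Deal with any fragments first, then repeat. Heavy loss to the pellet, or late elution of both β proteins, calls for a different extraction and a test of untagged β. If the sensor alone is late but uncut, try changing its linkers or tag positions.

A student might ask, "Will new linkers definitely cure it?" No, they are an untried remedy, and interference by the tags is only one candidate cause. Size each redesign, and take forward for calibration only one that is intact and elutes with full complexes.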